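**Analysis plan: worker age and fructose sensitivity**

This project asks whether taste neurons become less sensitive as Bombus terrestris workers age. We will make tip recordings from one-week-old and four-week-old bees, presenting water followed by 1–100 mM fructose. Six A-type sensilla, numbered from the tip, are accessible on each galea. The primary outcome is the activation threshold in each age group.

Pooling all six sensilla and subtracting blanks is customary, but assumes a constant background. Sensilla 4–6 produce more water spikes, which cannot be sorted from sugar spikes and decline as solute is added. Subtraction or an additive position term can therefore inflate thresholds.

We will analyze sensilla 1–3 in every worker. For each age, the threshold will be the lowest concentration significantly exceeding water in a mixed model, with sensilla nested within bees and multiplicity correction. Because supporting evidence is narrow, a water-only pilot will first check that these positions are quietest at both ages.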